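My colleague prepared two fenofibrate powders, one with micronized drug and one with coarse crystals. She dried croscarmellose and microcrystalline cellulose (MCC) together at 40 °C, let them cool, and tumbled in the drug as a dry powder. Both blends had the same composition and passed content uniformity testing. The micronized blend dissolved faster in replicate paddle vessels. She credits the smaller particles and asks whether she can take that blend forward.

Her reading is sound. Seeing MCC go into an oven with croscarmellose, a reviewer should ask whether dissolved drug went in with them. When a drug solution dries on MCC, release can end up faster or slower than from a dry blend. Laboratories disagree on the direction, so anyone using that process should check it against both a dry blend and a batch with MCC added after drying.

Here, however, the oven held only excipients. The fenofibrate arrived afterward as a solid, and no drug solution ever dried on the cellulose. Her preparations are already dry blends, so extra batches that move the MCC around a solvent step would answer nothing about them.

The ordinary explanation applies. Smaller crystals expose more surface to the medium and, provided they wet and disperse, dissolve sooner. Matching composition and acceptable uniformity make the comparison fair. She should take the micronized blend forward, confirm that it flows well enough for filling, and repeat the usual dissolution test on the finished capsules.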